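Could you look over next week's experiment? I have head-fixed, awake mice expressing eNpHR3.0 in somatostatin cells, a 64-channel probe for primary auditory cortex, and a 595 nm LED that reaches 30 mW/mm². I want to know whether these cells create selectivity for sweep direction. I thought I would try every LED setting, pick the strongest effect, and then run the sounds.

Skip the full series. Excessive suppression can leave cortex irreversibly bursty and unresponsive to sound, so calibration alone could spoil both your lit and unlit trials. Here is my plan.

Before any light, save spontaneous rates, burstiness, and reference sweep responses. Then give brief pulses in silence, working up from very dim, and keep the first setting that clearly increases population firing. Aim for 100 × (on − off)/off of 25–100%. About 1–3 mW/mm² at the surface may suffice, but let each mouse's firing decide, because equal brightness does not mean equal silencing.

Interleave trials using sweeps of 5–40 octaves/s, with light from 500 ms before sound until 300 ms after it ends. Subtract each condition's own 200 ms presound baseline, zero any negatives, and compare |U − D|/(U + D) for upward and downward responses. Expect only a partial reduction.

No threshold for the lasting change is known, and labs' experiences with bright light vary. Test your preparation by repeating the initial measurements after calibration and at the finish. A persistent shift makes a null uninformative.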